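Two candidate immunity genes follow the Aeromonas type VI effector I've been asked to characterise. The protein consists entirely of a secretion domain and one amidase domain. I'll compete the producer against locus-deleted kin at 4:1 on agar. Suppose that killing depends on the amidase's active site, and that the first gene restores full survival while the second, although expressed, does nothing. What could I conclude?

One gene sufficing in a test confined to kin gives me pause. With a double-ended effector, that pattern can conceal a second pair, because the producer's species may survive one functional domain even without immunity. The gene that neutralises that domain then appears useless.

That error needs an additional toxic domain whose action I can't see. This protein has only one, and the supposed killing shows that kin are sensitive to it. Both candidates would therefore have faced a real challenge. I could conclude that the first gene confers immunity to the amidase, and that the second doesn't under these conditions. I'll go ahead with self-competition as planned.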